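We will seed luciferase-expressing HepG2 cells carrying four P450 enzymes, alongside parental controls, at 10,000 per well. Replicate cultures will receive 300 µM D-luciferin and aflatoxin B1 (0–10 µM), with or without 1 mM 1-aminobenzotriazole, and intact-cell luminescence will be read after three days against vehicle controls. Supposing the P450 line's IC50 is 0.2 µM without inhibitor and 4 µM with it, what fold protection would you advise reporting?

If the protection proved misleading despite good controls, the likeliest hidden cause would be aminobenzotriazole changing viability or light output over the three days. Your zero-aflatoxin wells with inhibitor measure that directly, though, and a uniform change in brightness or cell number rescales the curve without moving its midpoint. To create a shift this large, the inhibitor would have to alter light per cell strongly and differently across aflatoxin doses. That is unlikely at 1 mM, a usual and generally tolerated concentration, while blocked bioactivation readily explains the result. Your parental cells provide a further check on effects unrelated to the added P450s.

Inhibition may also be incomplete, particularly as cells make new enzyme. That would limit the protection achieved, but it wouldn't invalidate your measurement of it. The 4 µM value lies within your tested range, although near enough to the top that its fit may be less precise.

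I would report 20-fold protection, calculated as 4 µM divided by 0.2 µM, with each curve normalised to its own zero-aflatoxin control and a confidence interval on the ratio. Describe it as the three-day IC50 shift produced by 1 mM aminobenzotriazole, consistent with largely P450-dependent toxicity.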